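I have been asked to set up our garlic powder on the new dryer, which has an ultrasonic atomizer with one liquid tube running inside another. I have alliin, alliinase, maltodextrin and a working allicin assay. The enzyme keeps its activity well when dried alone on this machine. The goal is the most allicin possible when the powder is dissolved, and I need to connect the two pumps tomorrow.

My instinct is to tuck the enzyme inside, but it already survives drying. My real worry is making unstable allicin in flight. However these droplets form, their centers dry last, and small alliin probably diffuses there and meets any enzyme still working. That could waste a fifth of my yield or more. I will connect alliin to the inner tube and alliinase to the outer, where it should be immobilized early. The evidence comes from another nozzle type, so I will also swap the lines once at equal flows and compare allicin after rehydration.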